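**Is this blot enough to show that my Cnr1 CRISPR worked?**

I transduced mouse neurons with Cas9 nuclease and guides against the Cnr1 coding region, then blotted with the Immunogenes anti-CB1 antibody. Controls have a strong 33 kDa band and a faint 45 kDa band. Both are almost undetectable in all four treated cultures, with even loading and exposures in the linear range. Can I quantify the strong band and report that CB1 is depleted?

You used a nuclease to disrupt the gene, and both bands fell, so your reading is sound. Trouble arises with CRISPR activation, where the 45 kDa band can increase around two- to fivefold while the 33 kDa band holds steady, making the strong band or the sum misleading. That behavior varies between labs, so test it if you ever try activation.

Depletion only requires that the signal depend on the gene. Normalize the strong band to loading, divide by the control mean, and show the full blot with both bands.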